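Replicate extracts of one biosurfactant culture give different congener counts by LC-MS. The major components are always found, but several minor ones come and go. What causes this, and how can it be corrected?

Most likely, the minor congeners sit near your detection threshold. Inject one extract three times: if counts still vary, look at the measurement, and otherwise at the extraction.

- Peak picking and automatic MS/MS miss weak ions. Use a target list, gap filling and an inclusion list, or concentrate the extract.
- Recovery varies. Standardise pH (2 to 3 for rhamnolipids), volumes and reconstitution, and add an internal standard before extraction.
- Adducts, fragments and products formed in the source inflate counts at high loading. Group coeluting ions, and check suspects by dilution and in the opposite polarity. In positive mode, mono-rhamnolipids can apparently gain a rhamnose, so count a weak di form only if it has its own peak.
- Carryover adds stray peaks, so run blanks after strong samples.

Count congeners with consistent retention and signal to noise above 10 in at least two of three extracts, and list the rest as tentative.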